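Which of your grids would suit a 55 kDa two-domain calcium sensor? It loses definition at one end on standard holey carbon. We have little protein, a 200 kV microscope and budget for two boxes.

I'd choose one box of holey gold, such as UltrAuFoil R1.2/1.3 on 300 mesh, and one of monolayer graphene on holey gold. The plain gold reduces beam-induced motion and adds no background, which matters at 55 kDa and 200 kV. Graphene concentrates particles, often letting you use five to ten times less protein, and helps keep them away from the air-water interface. Avoid continuous amorphous carbon, whose background is too strong for something this small.

However, losing one end of a two-domain calcium sensor most likely reflects movement between the domains, which no grid reliably fixes. Before ordering, look at your existing classes. If the weak domain appears in several positions, or sharpens when you centre on it, suspect flexibility. Try a defined calcium state, typically 1 to 2 mM calcium chloride in a phosphate-free buffer, plus its target peptide or partner if it has one. If the domain is simply absent despite an intact band on a gel, interface damage becomes more likely, and graphene is the better test, since plain gold is unlikely to prevent it. In that case, also take your full particle stack, including rejects, remove the dominant partial classes and repeat 2D with more classes. This costs no protein and may uncover an intact minority, which could supply missing views if the protein lies flat on graphene.

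For plain gold, start with 3 µl at 1 to 2 mg/ml on a freshly glow-discharged grid. For graphene, try 0.1 to 0.2 mg/ml and wait about 30 seconds before blotting. Make it hydrophilic with UV-ozone or the supplier's gentle treatment, since a normal glow discharge can destroy it. Work out the blotting with buffer first, then freeze two or three of each. Collect in the thinnest ice that holds particles, at about 0.7 to 0.9 Å per pixel and 50 to 60 electrons per Å², with an energy filter if you have one.

If graphene is too expensive, graphene oxide is a reasonable substitute, though patchier and noisier. If both grids give the same blurred end, put your remaining protein into a complex with a rigid binder such as a Fab, which also adds the mass you need for alignment.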